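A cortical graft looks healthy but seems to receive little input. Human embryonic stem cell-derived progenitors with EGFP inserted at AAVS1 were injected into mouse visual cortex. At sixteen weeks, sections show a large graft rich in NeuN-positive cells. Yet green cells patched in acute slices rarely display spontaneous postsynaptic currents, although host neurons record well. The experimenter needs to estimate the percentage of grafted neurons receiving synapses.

One possible cause is that the connected neurons have lost their EGFP. Insertion at AAVS1 does not guarantee expression through differentiation, and aiming at bright cells may favor immature ones. This rests on few observations, so confirm it locally.

To diagnose it, outline cells positive for both human nuclear antigen and NeuN while the green channel is off. Turn it on and determine f, the share visible enough for patching, in each mouse. Calibrate against live slices and omit anti-GFP antibody, which would inflate f. Check whether DCX-positive cells are more often visible than mature neurons.

If v is the share of green neurons with input, the graft-wide share lies between f × v and f × v + 1 − f, ignoring sampling error. For illustration, f = 0.7 and v = 0.1 give 7% to 37%.

To narrow that range, record dye-filled dark cells and keep those that stain as human neurons. Otherwise, report v for EGFP-positive neurons only, noting that better-connected cells may have been excluded. In either case, spontaneous currents cannot show whether input comes from host or graft.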